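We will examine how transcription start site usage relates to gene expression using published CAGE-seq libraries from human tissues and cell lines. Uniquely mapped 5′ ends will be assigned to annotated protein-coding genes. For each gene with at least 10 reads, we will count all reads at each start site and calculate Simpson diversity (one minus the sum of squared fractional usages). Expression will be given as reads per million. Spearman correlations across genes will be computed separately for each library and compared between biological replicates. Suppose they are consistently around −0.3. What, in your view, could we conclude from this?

Let's start with read depth, because the same counts give us both expression and diversity. If a gene has true Simpson diversity D and we sample n reads, our estimate averages D(1 − 1/n). At 10 reads we underestimate it by 10%, and at 1,000 by just 0.1%. Shallow sampling therefore makes weakly expressed genes look less diverse, which pushes the correlation positive. It cannot explain −0.3, and correcting by n/(n − 1) should make the correlation slightly more negative.

Now let's follow the library chemistry. Cap selection lets through some broken RNA, and reverse transcriptase can add an extra base that shifts the mapped end. These create spurious sites, and we will see more of them in abundant transcripts. But Simpson diversity depends on fractions and gives rare sites little weight. To produce our trend, stray ends would have to form a substantially larger share of reads in weak genes. That is plausible near the 10-read cutoff, but unlikely across the whole range of well-measured genes. Raising the cutoff would check it.

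Finally, unique mapping discards reads at repetitive start sites. That lowers the measured expression of affected genes and usually removes some of their diversity too. Again the push is mainly positive, and it affects a minority of genes.

We can conclude that more highly expressed protein-coding genes tend to concentrate their capped transcripts on fewer effective start sites. The association is modest and reproducible, and sampling bias probably understates it slightly. It doesn't tell us why, so it would fit selection against imprecise initiation or differences in promoter architecture without establishing either.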